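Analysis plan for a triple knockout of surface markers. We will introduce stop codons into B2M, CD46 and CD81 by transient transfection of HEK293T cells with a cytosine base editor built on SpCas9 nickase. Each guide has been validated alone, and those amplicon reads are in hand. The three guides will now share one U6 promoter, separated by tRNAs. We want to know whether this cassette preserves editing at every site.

The tRNAs will stay. They would probably be needless with an engineered, nuclease-dead Cas12j-8 editor, which can use a plain repeat-spacer array in these cells even though Cas12j needs its RuvC site to process arrays in vitro. Our editor is built on Cas9, however, and tRNA excision is an established way to release its guides from a shared transcript. We will transfect the cassette as designed alongside the single guides and their mixture, holding editor and total guide DNA constant. For each target base, we will report cassette editing divided by control editing, with replicate variation.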